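Staining for CD4 is meant to count helper T cells. Among mouse spleen lymphocytes it does that reasonably well, since the B cells lack it. Take the panel to a rat, though, and most marginal zone B cells stain too. Your count swells, until you add an independent T-cell marker such as CD3. The exclusivity belonged to the marker and the animal together.

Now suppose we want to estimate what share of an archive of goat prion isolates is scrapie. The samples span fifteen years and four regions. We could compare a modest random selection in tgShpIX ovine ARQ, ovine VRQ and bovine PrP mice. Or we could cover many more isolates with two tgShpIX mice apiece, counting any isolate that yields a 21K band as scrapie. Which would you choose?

Notice that the larger survey defines its category by one feature, in a borrowed host. If outsiders share that feature, they get counted in, and more samples won't remove the bias. For CD4 read 21K, and for the B cells read any BSE in the archive. It could vanish into our scrapie total. Here errors also run the other way, since some scrapie gives 19K, so we can't just subtract a correction.

Even reference goat BSE yields a minority of 21K brains in tgShpIX. You would never guess that from tg501 mice, which have the same protein sequence and give only 19K. So take the smaller survey. Our equivalent of CD3 is transmission efficiency, which combines how many mice become positive with how soon they succumb. Run references in each line, flag isolates that do worse in VRQ than in both others, and count an isolate as scrapie only when its profile and individual blots agree.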